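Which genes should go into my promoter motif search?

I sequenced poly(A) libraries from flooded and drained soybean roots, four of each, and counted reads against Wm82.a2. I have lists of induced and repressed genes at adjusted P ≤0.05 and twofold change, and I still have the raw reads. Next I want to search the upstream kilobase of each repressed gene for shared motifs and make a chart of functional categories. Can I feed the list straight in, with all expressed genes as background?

First find out how much of that list is ribosomal DNA. Wm82.a2 annotates dozens of rDNA segments as genes. If your flooded libraries carry less residual rRNA, these models can all appear repressed and pass both cutoffs. They can make up a quarter to a third of one direction. That would distort your chart, and their repeated flanking sequences could produce convincing false motifs.

1. Flag them by sequence, which matters most because their descriptions may be blank or misleading. Compare the transcripts with nuclear and organellar rRNAs, starting at about 90% identity over 100 bases, and inspect borderline matches. Alternatively, intersect gene coordinates with barrnap predictions.

2. For each library, calculate f = rRNA-matching reads / total reads, counting each read once. Poly(A) selection leaves some rRNA behind. Plot f by treatment and extraction batch. After normalization to mRNA, flagged models should shift together by roughly the ratio of f/(1−f) between treatments.

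3. Remove the flagged models, then normalize and test again, keeping one entry per locus. If you use an abundance cutoff, apply it to the higher group's mean, with RPKM = 10^9 × count / (length in bases × mapped non-rRNA reads).

4. Retain ribosomal protein genes as their own category, since they produce real mRNAs.

5. Report induced and repressed totals with and without the rDNA models.

6. Check whether the remaining hits follow f within each treatment. Those that do may be missed rDNA or reflect library preparation.

Then run the motif search and calculate category percentages, excluding the flagged models from the background too.

The evidence for this problem is narrow, and these steps have not been benchmarked. If f is low and balanced, expect little change. If it differs, extraction is one possible cause, and showing that flooding really alters rRNA would take an independent assay on unselected RNA.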